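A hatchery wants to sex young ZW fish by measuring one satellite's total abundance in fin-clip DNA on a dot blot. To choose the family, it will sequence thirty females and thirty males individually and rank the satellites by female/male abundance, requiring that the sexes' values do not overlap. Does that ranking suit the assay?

With A autosomal copies and Z and W copies per sex chromosome, females carry A + Z + W and males carry A + 2Z. Normalized reads therefore estimate

R = (A + Z + W)/(A + 2Z).

R omits position, so it can miss probes that distinguish chromosomes under a microscope. A dot blot, however, measures the same total as the reads, making R its expected contrast. Families near 1 offer almost none, and requiring separation across sixty fish already guards against chance autosomal differences. Use the ranking, and take the highest qualifying family that blots clearly.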